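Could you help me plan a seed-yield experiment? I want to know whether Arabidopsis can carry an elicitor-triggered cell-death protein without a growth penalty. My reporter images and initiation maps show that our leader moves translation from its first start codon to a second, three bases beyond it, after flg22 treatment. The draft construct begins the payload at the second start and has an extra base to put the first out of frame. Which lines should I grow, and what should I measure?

Fix the cassette before growing lines, because yield will depend on how silent it is at rest. Your draft lets ribosomes that overlook the first start make the death protein, so lesions and lost seed could reflect avoidable leak.

1. Retain the entire leader and give the first start a strong, adenine-rich Kozak context with a purine at −3. Also insert five histidine codons between the starts, bringing your gap to 19 bases. Use both changes, because either alone may still damage plants. Elicited bypass can persist despite them.
2. Verify that there is no added start and no decoy-frame stop upstream of the payload.
3. Generate stable lines with this design, your draft and each single change. Agroinfiltration can give misleading background, possibly because it stimulates immunity.
4. Immunoblot mock and flg22 samples, and confirm that protein increases without more mRNA.
5. Score lesions and seed weight in untreated, independent lines beside wild type.

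The design has support from just one leader. If yours leaks or responds poorly, tune context strength and alter the spacer three bases at a time.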